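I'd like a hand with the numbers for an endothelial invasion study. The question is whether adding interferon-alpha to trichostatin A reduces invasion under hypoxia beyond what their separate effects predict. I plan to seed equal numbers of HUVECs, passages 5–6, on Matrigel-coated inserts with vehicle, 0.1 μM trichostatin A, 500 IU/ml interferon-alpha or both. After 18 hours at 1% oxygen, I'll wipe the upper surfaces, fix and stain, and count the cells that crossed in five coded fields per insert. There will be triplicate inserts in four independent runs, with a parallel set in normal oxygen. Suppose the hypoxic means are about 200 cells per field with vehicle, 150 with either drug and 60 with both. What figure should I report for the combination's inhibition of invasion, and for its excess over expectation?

The calculation starts with the fraction of invasion remaining relative to hypoxic vehicle. Each drug alone leaves 150/200, or 0.75, and the combination leaves 60/200, or 0.30. If the drugs act independently, their remaining fractions multiply, giving 0.75 × 0.75 = 0.5625. This Bliss expectation corresponds to 112.5 cells per field, or 43.75% inhibition.

The main biological concern is that dead cells cannot cross, so toxicity could resemble reduced invasion. To explain the whole excess, the combination would have to remove about 47% of the cells otherwise expected to invade, beyond any losses caused by the drugs separately, and do so early enough to stop them crossing. That is unlikely with 0.1 μM trichostatin A and 500 IU/ml interferon-alpha over only 18 hours. These are moderate exposures, and HUVECs generally tolerate 1% oxygen for that long. Slower proliferation also has little time to produce such a gap. A matched viability measurement would document this, but minor cell loss would leave most of the excess intact.

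The choice of reference model could also matter, but here it changes little. Simply adding the two 25% effects predicts 50% inhibition, which the combination still exceeds by 20 percentage points. Neither model establishes synergy in the dose-equivalence sense, which would need concentration-response curves, but both address the question at these doses.

The figure to report is 70% inhibition of invasion under hypoxia, against about 44% expected from independent action, an excess of about 26 percentage points. Equivalently, invasion is 53% of the predicted level, or about 53 fewer cells per field. The excess should be calculated within each of the four runs to obtain its confidence interval, with the normoxic set analysed against its own vehicle to show whether the interaction is particular to hypoxia.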